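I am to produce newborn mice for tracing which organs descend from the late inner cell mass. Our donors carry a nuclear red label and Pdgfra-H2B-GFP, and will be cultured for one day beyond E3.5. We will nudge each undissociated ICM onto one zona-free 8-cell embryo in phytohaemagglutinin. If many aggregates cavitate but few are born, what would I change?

I'd start with the fact that we are burying something with unlike surfaces, and approaching it from only one direction. A surface that is already a polarised sheet may escape burial unless it is met first, probably because the covering sheet cannot slide over it later.

That describes the donor's primitive endoderm. When it starts outermost, it stays there instead of trophectoderm, and the embryo can implant but won't reach birth. Transferring more would just waste more donors.

I would change the pairing so that endoderm always touches the blastomeres and epiblast faces the medium. The red label can't guide this, so I'd use the green channel, rotating each ICM before contact in M2 with 300 µg/ml phytohaemagglutinin. I'd check for rolling after the move to KSOM, and withhold from transfer anything showing surface endoderm the next day.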